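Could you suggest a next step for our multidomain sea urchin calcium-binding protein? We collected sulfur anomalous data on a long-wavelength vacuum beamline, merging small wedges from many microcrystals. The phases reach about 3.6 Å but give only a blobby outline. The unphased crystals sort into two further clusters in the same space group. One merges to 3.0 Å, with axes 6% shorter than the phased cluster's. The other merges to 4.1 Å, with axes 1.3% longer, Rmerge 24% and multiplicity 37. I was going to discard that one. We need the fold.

Your sharpest cluster has lost about 17% of its cell volume, so its domains may have shifted beyond what one averaging operator can handle. Keep the 4.1 Å cluster, whose Rpim is about 24%/√36, or 4%. Average your map with it first, using a rough mask and a near-identity operator. Then cut out each domain's improved density and place the pieces separately in the 3.0 Å data by molecular replacement. Shrinkage does not prove movement, and support for this order is limited, so check that new secondary structure appears.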